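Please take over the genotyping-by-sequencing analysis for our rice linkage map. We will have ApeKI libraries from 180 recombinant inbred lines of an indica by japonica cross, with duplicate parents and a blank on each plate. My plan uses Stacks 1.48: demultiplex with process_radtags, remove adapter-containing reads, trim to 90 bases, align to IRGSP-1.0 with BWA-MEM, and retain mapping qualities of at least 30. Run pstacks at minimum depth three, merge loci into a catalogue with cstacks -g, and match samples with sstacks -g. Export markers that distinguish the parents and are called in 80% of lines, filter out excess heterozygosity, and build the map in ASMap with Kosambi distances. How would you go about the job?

Following a read through the pipeline, we first meet the short fragments that ApeKI produces in abundance. Discarding adapter-containing reads will cost us data, but mostly at the same short loci in every line, so it should reduce marker numbers without distorting segregation. Trimming the rest to 90 bases gives Stacks the uniform lengths it expects.

At alignment, we are placing indica reads on a japonica reference, so divergent tags may be clipped or lost. Restriction-site differences will also remove some tags from one parent. Those loci should mostly fail our filters, because we need calls in both parents and 80% of lines, whereas a tag absent from one parent will be missing in roughly half. The mapping quality cutoff removes most ambiguous repeats, and the heterozygosity filter catches many collapsed paralogues.

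Could the catalogue split the two parental alleles? That would worry us if we were matching by sequence with no mismatches allowed. With -g in both cstacks and sstacks, however, loci are matched by alignment position, so alleles starting at the same cut site stay together despite their SNPs. The pstacks route is also appropriate for version 1.48.

A depth of three is thin for detecting heterozygotes, since all three reads come from one allele roughly a quarter of the time. That would be serious in an F2, but recombinant inbred lines are mostly homozygous, so few genotypes are exposed. Raising the threshold would sacrifice many good calls. Duplicate parents and blanks let us see inconsistent calls and contamination. Finally, sterility loci can cause real segregation distortion in this cross, but our filters sensibly leave those regions in, and ASMap with Kosambi distances suits the population.

I would go ahead as planned. I am fairly confident that we will get a sound map, with a modest remaining risk of sparse coverage in repetitive or highly divergent regions.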